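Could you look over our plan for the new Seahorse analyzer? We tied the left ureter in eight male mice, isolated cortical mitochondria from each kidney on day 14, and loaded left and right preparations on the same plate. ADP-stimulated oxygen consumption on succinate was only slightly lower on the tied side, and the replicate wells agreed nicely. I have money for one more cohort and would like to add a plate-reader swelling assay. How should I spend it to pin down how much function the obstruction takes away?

Most people would first add more ligated mice and more wells. That sharpens the difference between sides, but it cannot tell you how much function was lost. The right kidney has spent two weeks filtering extra blood and receiving the injured animal's circulating signals, and its mitochondria can be substantially impaired too. Any loss the kidneys share cancels:

Left − right = (left − sham) − (right − sham).

Spend the money as follows.

1. Randomize the new mice to ligation or a sham operation, in which the ureter is exposed but left untied. This matters more than anything below.
2. Harvest all animals on day 14. Prepare sham, obstructed and contralateral mitochondria together, and put all three on every plate at equal protein loading.
3. Measure respiration with pyruvate plus malate and, separately, succinate plus rotenone. One can look normal while the other is depressed.
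4. For swelling, report absolute absorbance at 520 nm as well as the calcium response, (initial − final)/initial. Normalizing hides a low baseline, and mitochondria that start swollen may barely respond.
5. Include EGTA and cyclosporin A wells to test whether low absorbance reflects permeability transition, since purity also affects scattering. Compare mitochondrial recovery, remembering that equal yields do not prove health.
6. For every endpoint, estimate obstructed minus sham, contralateral minus sham, and obstructed minus contralateral, with confidence intervals. Pair kidneys within each mouse for the last contrast. The first answers your question. Call the right kidney normal only where its interval against sham excludes a difference you would care about.

Evidence on the size of the contralateral loss is limited, so let your own shams establish it for your strain. For now, describe your existing plates as showing little difference between sides. They cannot distinguish two nearly healthy kidneys from two impaired ones.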